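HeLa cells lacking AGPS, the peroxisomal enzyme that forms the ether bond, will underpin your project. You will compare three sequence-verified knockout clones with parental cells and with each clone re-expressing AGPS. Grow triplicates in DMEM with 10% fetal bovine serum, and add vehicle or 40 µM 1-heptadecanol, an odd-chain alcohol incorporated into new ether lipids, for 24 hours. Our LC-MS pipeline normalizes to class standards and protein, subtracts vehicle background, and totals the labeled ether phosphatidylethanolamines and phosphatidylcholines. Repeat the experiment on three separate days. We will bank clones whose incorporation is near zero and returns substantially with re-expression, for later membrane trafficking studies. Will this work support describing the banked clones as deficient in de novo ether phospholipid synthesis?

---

Heptadecanol enters the pathway at the step you want to test, because AGPS exchanges the acyl group of acyl-dihydroxyacetone phosphate for a fatty alcohol. Unlike an alkylglycerol, it has no ready-made ether bond with which to bypass the knockout.

Over 24 hours, though, cells will oxidize some of it to heptadecanoic acid, which can enter diacyl lipids or be esterified onto existing ether lipids. Vehicle subtraction would not remove those products, and some could be counted as labeled ether species. That route does not require AGPS, so it would raise the knockout signal. It might make you reject a good clone, but it would not produce a near-zero signal that returns with re-expression.

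The cells also adjust to losing plasmalogens by stabilizing FAR1, the enzyme that makes fatty alcohols, so extra unlabeled alcohol could dilute your tracer. For that to mimic a block, it would have to overwhelm a 40 µM supplement while ether synthesis continued at a substantial rate. Yet substantial synthesis would replenish plasmalogens and damp the same feedback. With verified gene disruption, dilution is an implausible explanation for near-zero incorporation.

Meanwhile, serum supplies some ether lipids that the cells can take up and remodel, so the knockouts may never be entirely free of them. Your claim concerns synthesis, however, and natural odd-chain species from bovine serum also appear in the vehicle samples and are subtracted. Finally, clones can drift in growth or lipid uptake during expansion, but protein normalization accounts for differences in cell mass, and an unrelated uptake defect should not be corrected by restoring AGPS in each of three clones. Repeating on separate days guards against a chance failure of labeling.

Yes, I am confident that clones meeting both of your criteria can be described as deficient in de novo ether phospholipid synthesis. Run the experiment as designed and bank those that pass.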